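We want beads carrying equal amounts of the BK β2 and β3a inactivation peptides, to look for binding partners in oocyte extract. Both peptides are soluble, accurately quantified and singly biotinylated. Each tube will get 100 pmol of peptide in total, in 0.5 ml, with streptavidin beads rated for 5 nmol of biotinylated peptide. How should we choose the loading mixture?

You have two species seeking one surface, and if room runs short, the stronger can displace the weaker. Enzymes anchored together on yeast fat droplets can yield less than the best one alone, probably through such crowding. You may also know that full-length human β2 inexplicably dominates mouse β3a in oocytes, so that assembly tests need excess β3a cRNA and a fitted conversion factor.

Crowding needs a shortage, however, and your beads offer fifty times the capacity required. Neither peptide can deny the other a site, and biotin binds tightly enough for essentially complete capture. Mix 50 pmol of each, add the beads, rotate for the usual time, and wash.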